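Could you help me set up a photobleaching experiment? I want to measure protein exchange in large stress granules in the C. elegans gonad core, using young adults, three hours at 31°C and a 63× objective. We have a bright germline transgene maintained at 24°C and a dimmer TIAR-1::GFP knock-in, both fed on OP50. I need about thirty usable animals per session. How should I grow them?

You have specified the last three hours of these animals' preparation and left the preceding days open. Organisms adjust to their surroundings, and the adjustment comes with them into an assay. Acinetobacter bacteria, for example, make much more biofilm from an unshaken starter than from a shaken one diluted to equal density, probably because accumulated signals prime them to attach.

Your starter culture is the rearing plate. If you choose the bright line and keep its customary temperature, you risk having almost nothing to bleach, and measuring exchange in a few exceptional animals.

The particular fact you need is that worms raised at 24°C rarely make large core granules after this heat shock. Expect them in under a tenth of animals. Acclimation may be responsible, and neither oocyte granules nor a heat-shock reporter will warn you, since both still respond.

So use the knock-in and keep it fed at 20°C from hatching. Pick mid-L4 larvae, allow another 18–20 hours at 20°C, then put sealed, seeded plates in the 31°C bath. About 85% or more should have large core granules, and you should start bleaching straight away, because they dissolve during recovery.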